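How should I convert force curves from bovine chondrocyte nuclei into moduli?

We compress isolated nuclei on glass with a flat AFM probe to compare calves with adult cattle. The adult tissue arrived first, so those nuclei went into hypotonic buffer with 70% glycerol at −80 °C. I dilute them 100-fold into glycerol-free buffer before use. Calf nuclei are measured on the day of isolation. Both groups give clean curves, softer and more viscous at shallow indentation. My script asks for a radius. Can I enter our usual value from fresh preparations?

Measure each nucleus, and above all give both age groups the same storage history. At present you cannot separate age from storage.

Nuclei kept in that medium can remain much smaller after dilution, losing over half their volume. Apparent modulus tends to rise as radius falls, roughly as R^−2.2, so storage could make your adults look twice as stiff. That is an extrapolation from a trend across cell lines, and it needs a fresh control. Your familiar curve shapes are no reassurance, because that pattern can survive shrinkage.

1. For rough planning, multiply fresh width by 0.74 and fresh height by 0.67. If you use locating wells, add clearance afterwards.
2. Find your own factors, since these have only narrow support in human material and may differ in cattle. Divide one isolation and measure at least 20 nuclei fresh and 20 after storage, on your glass in your assay buffer. Look again at your usual delay after thawing, as slow recovery remains an open question.
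3. Average the long and short optical axes for width. For height, take the difference between the probe's contact positions on the nucleus and on nearby glass. Attached nuclei flatten, so width cannot stand in for height.
4. Choose approach distances and any well sizes to cover the whole thawed range.
5. Give the script each nucleus's half-width R and height h. Calculate its adhesive contact radius as √(R(2R − h)), and fit a two-plate contact model that includes adhesion.
6. Freeze calf nuclei by the same protocol, or obtain fresh adult ones. Compare the ages at equal indentation and frequency, and plot modulus against radius.

If you switch to freezing whole cells, fixing nuclei or using another medium, leave these factors behind and measure again. It is not known whether glycerol, freezing or both cause the change.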